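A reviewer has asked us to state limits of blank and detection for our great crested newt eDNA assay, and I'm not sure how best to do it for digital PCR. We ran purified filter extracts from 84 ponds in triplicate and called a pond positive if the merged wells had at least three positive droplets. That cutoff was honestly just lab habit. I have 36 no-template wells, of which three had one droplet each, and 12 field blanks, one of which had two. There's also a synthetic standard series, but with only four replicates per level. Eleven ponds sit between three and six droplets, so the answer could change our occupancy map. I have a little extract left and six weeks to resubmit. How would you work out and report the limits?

I'd define both limits per pond, as droplets in three merged wells, since that is how you make calls. Your cutoff will probably hold.

- For the limit of blank, your no-template rate is 0.25 droplets per triplicate. Assuming Poisson counts, the 95th percentile is one droplet, and three or more occurs about 0.2% of the time. The field blanks have a similar mean if run in triplicate, but one reached two, so I'd conservatively adopt two, with positives above that.

- The theoretical detection limit at that cutoff is 6.3 copies in the analysed volume, which gives three or more droplets 95% of the time.

- Four replicates can't verify this, so run about 20 triplicates each at roughly 3, 6 and 12 analysed copies, using standard in negative pond extract. Fit detection against concentration and report the 95% point with its confidence interval. Add blanks alongside, ideally reaching 60 triplicates, following CLSI EP17.

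Report droplets, copies per reaction and copies per litre, stating that filtration and extraction losses are excluded.

Ponds with three to six droplets are valid detections even below the detection limit, because the limit of blank governs the call. Spend your remaining extract on retesting those eleven, especially any collected alongside the two-droplet blank, and show occupancy with and without them. Set the retest rule beforehand, as true weak positives will sometimes miss.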